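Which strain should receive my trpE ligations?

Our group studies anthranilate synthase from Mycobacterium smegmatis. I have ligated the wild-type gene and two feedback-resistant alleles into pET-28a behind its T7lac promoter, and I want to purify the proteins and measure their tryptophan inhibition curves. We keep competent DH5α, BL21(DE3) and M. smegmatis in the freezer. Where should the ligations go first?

Use DH5α, as you would for any routine pET construct.

Feedback-resistant trpE can be hard to clone when it sits behind a promoter that runs continuously in E. coli, such as hsp60 on a multicopy shuttle vector. The unregulated enzyme probably upsets the host's metabolism, and those ligations are best electroporated straight into the mycobacterium.

Your genes are behind T7lac. DH5α has no T7 RNA polymerase, so they will stay essentially silent while you build the plasmids. M. smegmatis would be no help anyway, since pET-28a cannot replicate there.

Transform all three ligations alongside a vector-only control and select on LB with kanamycin. Screen a few colonies from each by PCR or digestion, miniprep the positives, and sequence the complete inserts to confirm the intended substitutions and the reading frame of the tag.

Then move the verified plasmids into BL21(DE3). Adding glucose to the starter cultures helps keep basal expression low. Grow the production cultures to mid-log phase, induce with IPTG, and purify as usual.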